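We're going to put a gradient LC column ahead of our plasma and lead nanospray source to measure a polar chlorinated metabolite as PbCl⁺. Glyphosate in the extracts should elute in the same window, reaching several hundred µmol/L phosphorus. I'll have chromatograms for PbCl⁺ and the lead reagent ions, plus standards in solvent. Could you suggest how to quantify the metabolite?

The coeluting glyphosate matters most. Near 500 µmol/L phosphorus, it cuts apex reagent ions by nearly a third but chloramphenicol's PbCl⁺ area by about a tenth, so scaling by the dip overshoots. That isn't established for gradients, so check your response directly, a reasonable though unproven default.

Run extract and solvent through the gradient, each with and without metabolite supplying 20 µmol/L chlorine. Subtract unspiked from spiked areas and divide the extract difference by the solvent difference. If that ratio departs unacceptably from one, use standard addition and subtract the reagent blank.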